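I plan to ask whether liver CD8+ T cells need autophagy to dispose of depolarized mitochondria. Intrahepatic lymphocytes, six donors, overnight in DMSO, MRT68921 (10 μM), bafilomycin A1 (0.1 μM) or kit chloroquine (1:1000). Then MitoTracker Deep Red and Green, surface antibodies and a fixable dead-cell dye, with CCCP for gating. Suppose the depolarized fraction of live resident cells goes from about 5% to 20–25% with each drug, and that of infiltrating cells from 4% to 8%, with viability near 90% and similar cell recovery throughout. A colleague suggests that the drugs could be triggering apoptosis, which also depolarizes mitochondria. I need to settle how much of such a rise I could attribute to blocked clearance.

Most of that rise could reasonably be attributed to blocked clearance. The excess over DMSO would be about 15–20 percentage points in resident cells and 4 in infiltrating cells, and apoptosis is unlikely to explain much of it.

The colleague's idea is worth sizing up, because early apoptotic cells lose mitochondrial potential while still excluding a dead-cell dye. That stage is transient, however, typically lasting hours, and cells enter it at different times. If the drugs were pushing up to a fifth of resident cells into it, an overnight culture should also contain many that had gone on to take up the dye or disintegrate. Viability would fall, or recovery would. Here viability stays near 90% and recovery matches DMSO. For apoptosis to account for the result, all three drugs would have to bring cells to the brink of death just at harvest while killing almost none beforehand, which is implausible.

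The agreement between drugs also supports clearance. MRT68921 inhibits autophagy initiation through ULK1/2, while bafilomycin and chloroquine act at the lysosome. Each has other effects, but autophagy is the obvious shared route to a similar four- to fivefold rise.

If the pattern holds within donors, I would conclude that liver CD8+ T cells need autophagy to keep depolarized mitochondria from accumulating, and that resident cells rely on it considerably more than infiltrating cells do.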